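**Handout: Interpreting a weak response**

A cancer pharmacologist would naturally assume that if one cell line responds to a drug within six days, six days will do for the rest. Yet with inhibitors of the enzyme MTAP, some lines look resistant then and prove highly sensitive by day twelve, possibly because they initially make extra enzyme.

Enzymes that burst bacteria are judged by how they clear a cloudy suspension. An impaired variant may do little for an hour and then clear it rapidly, so a short run labels it inactive. In both assays, stopping early turns a delay into an apparent inability.

**Exercise**

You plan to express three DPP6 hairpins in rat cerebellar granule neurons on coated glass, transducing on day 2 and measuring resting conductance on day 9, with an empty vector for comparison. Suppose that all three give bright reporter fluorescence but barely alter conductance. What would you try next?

**Solution**

This verdict also rests on one early look, which cannot separate a slow effect from an absent one. The hairpins correspond to the drug or enzyme, and day 9 to the short assay. Redesigning them now could mean discarding good reagents.

In mouse granule neurons, electrical properties are still shifting at days 8–10. They settle at about two weeks, when DPP6 knockdown changes conductance much more, probably through maturation. That rests on one laboratory's observation, so for rats it is only a suspicion.

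Keep the hairpins and pilot control and knockdown cells at days 10, 14 and 18. If timing is responsible, the gap should widen. Find when controls fire repetitively and their resting potential and input resistance stop trending, then fix your recording window there, treating the mouse's days 14–18 as a first guess.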